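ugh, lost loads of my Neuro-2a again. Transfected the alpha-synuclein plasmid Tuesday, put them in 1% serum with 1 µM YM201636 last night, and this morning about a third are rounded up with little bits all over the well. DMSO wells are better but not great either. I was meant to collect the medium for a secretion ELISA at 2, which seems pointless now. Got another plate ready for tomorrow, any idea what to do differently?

That's frustrating. My bet is that transfection plus low serum is stressing them, with overnight YM201636 tipping them over. I'd skip today's ELISA, since dying cells leak synuclein. The bits are probably cell debris, though YM201636 can also precipitate with leftover transfection reagent.

Tomorrow, rinse all wells gently at least three times with warm complete medium before dosing, and collect for just 4 to 6 hours in 5% serum, if your ELISA tolerates it. Compare DMSO with 0.3 and 1 µM drug, and use the lowest dose that gives vacuoles. A smaller medium volume will help the signal. Spin out debris and check LDH in the same samples, with a medium blank, to spot leakage.

If you have spare wells, compare 1% and full serum without drug. If both look rough, suspect the transfection: next time, halve the DNA and reagent, and include empty vector to separate delivery toxicity from synuclein toxicity.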